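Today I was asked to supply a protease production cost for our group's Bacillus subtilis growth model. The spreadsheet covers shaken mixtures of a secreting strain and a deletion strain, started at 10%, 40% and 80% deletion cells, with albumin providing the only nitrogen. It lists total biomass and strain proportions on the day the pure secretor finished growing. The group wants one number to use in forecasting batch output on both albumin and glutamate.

I could turn the changes in strain proportion into an average cost, but the forecasts would miss what happens to total growth. On albumin, everyone depends on the secretors. Deletion cells can gain share while yield plunges, and at 80% I might see no measurable growth at all. Unchanged proportions in such a flask would not mean that protease is free.

So I will plot total yield against the starting deletion fraction, f = deletion cells/all cells. Separately, I will calculate their relative fitness as final fraction divided by f.

The sampling day is another problem. It was set by the pure secretor, so a low value might only mean a late culture. I need each mixture followed to its plateau, at several albumin concentrations in identical flasks. Labs working on other organisms see differing outcomes, including mixtures that recover or outyield producers, so those curves must establish whether our losses are real.

Glutamate needs its own pairings. With nitrogen directly available, I expect little cost and no collapse. I will give the group separate estimates for the two media, and make the albumin forecast depend on starting composition.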